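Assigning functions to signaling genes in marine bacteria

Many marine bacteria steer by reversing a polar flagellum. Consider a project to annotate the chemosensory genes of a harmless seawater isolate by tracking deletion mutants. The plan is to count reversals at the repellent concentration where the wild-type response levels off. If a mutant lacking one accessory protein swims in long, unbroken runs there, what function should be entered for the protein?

The entry should wait for a dose series, because a low switching rate at one concentration can reflect either too little signal or too much. In pilus-driven Myxococcus xanthus, losing a brake on the kinase FrzE increases reversals under weak stimulation and stops them under strong stimulation. The reason is unsettled. A flagellar circuit need not behave this way, but a few more chambers will check the possibility.

Track the mutant, wild type and a pathway null without repellent, and at a quarter, half and all of the saturating concentration. Verify that the cells remain motile, then plot reversals per minute against dose. Pay closest attention to the low end, where a missing brake and a missing activator predict opposite results.

A curve that stays low or reaches a lower plateau favors a positive role, although high basal signaling, if present, must first be reduced and the test repeated. A curve that exceeds wild type and never drops below it indicates an ordinary inhibitor over that range. If the curve begins high and then collapses, record it in full and leave "required activator" out of the annotation.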